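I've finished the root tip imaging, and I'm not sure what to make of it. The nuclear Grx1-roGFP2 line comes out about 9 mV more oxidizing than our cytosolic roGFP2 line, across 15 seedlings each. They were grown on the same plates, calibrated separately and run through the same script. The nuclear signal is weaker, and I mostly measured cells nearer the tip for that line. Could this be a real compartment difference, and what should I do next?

It could be real, but my best bet is a measurement offset. Glutathione should pass freely through nuclear pores, so the two compartments are usually similar, and your comparison also changes sensor, brightness and cell position. I'd consider them in this order:

- The shared script is the first suspect, if it uses one midpoint for both sensors. Fusing Grx1 to the N-terminus can lower roGFP2's midpoint by roughly 10 mV, which endpoint calibration doesn't correct. The nuclear line would then read too oxidizing by about the gap you see. Plain roGFP2 also depends on endogenous glutaredoxins and equilibrates more slowly, so check that both calibrations reached their plateaus.
- Background comes next. Autofluorescence under 405 nm excitation makes a dim signal look oxidized, and near the probe's reduced limit a few percentage points of oxidation can account for 9 mV. Subtract each channel's background, ideally measured in untransformed roots at the same settings, from the endpoint images too.
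- Position could contribute, because redox state can vary between the meristem and elongation zone. Compare the same cell layer at matched depth and distance from the tip.

Start by rerunning the script with pH 7 midpoints of about -280 mV for roGFP2 and -290 mV for the fusion. The exact offset is uncertain for your targeted construct, and titrating the two purified proteins side by side would pin it down.

Then plot each line's percent oxidation against distance from the tip and against brightness, using something like the reduced endpoint intensity, since 488 nm brightness itself falls with oxidation. Compare potentials only in overlapping regions, keeping the seedling as your replicate. If dim nuclei look more oxidized, suspect background, and if matching position removes the gap, it was sampling.

There is also a handy control in your cytosolic line, because untargeted roGFP2 normally enters nuclei. Comparing nucleus with surrounding cytoplasm in the same cells removes the sensor, line and position differences at once.

If the gap survives, image cytosolic Grx1-roGFP2 alongside the nuclear line in one session, calibrating with 10 mM DTT and about 2 mM dipyridyl disulfide. If you can't resolve it, report both compartments as highly reduced, with a small difference between lines that you can't assign to location.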